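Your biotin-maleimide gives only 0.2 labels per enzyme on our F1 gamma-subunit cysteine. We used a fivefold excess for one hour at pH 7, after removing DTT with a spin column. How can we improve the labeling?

The likeliest cause is incomplete reaction, from either too little active maleimide or a partly oxidized cysteine. I would address both in the next attempt:

1. Reduce the enzyme with 1 to 5 mM DTT for 30 minutes.
2. Desalt twice into degassed phosphate or HEPES at pH 7.0 to 7.3 with 1 mM EDTA, then label immediately. One spin column can leave enough DTT to consume a fivefold excess.
3. Dissolve fresh biotin-maleimide in dry DMSO just before use, since it hydrolyzes in water. Warm the vial before opening.
4. Add a 20-fold excess to 10 to 20 µM enzyme for two hours at room temperature, keeping DMSO below 5%. If there are exposed native cysteines, take earlier samples too.
5. Quench with DTT and remove free biotin thoroughly. Check ATPase activity, and confirm gamma labeling on a streptavidin blot.

If labeling stays low, run Ellman's assay on freshly desalted enzyme. Little accessible thiol suggests an oxidized or buried cysteine, and a buried one is best moved. Plenty of thiol points to the reagent, so try a new vial.

Also check the 0.2 by streptavidin gel shift of gamma, adding streptavidin after the denatured sample cools, because HABA can underestimate poorly accessible biotin. For rotation assays, your present batch may already be usable, with fewer rotating beads.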